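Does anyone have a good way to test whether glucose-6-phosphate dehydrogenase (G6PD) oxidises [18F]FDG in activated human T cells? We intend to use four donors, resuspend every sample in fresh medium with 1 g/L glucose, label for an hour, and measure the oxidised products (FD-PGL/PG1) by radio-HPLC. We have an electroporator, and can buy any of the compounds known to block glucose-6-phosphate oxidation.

Best answer: Most people would first worry about unequal competition from unlabelled glucose, but your samples all start in the same fresh medium, so that is covered.

I'd look harder at borrowing tools validated on a native metabolite to study its chemical mimic. An enzyme with a drug bound may handle the mimic differently, and whole cells may respond by importing more of it or clearing its products more slowly. A real inhibitor can then leave you with more product.

Your mimic is FDG-6-phosphate, and the likely tools are DHEA and G6PDi-1. In cancer cultures, both can push up FD-PGL/PG1 and uptake, even where G6PD knockdown lowers the metabolite and knockdown of hexose-6-phosphate dehydrogenase (H6PD) does little. Should that happen in T cells, you could spend four donations concluding that the drugs had failed or that G6PD was irrelevant. The mechanism is unresolved and other groups' results are mixed, so treat it as a possibility to check.

Blocking glucose-6-phosphate oxidation doesn't tell you whether FDG metabolites will rise or fall. Run T-cell lysates with each sugar phosphate separately, at 30 mM with 0.6 mM NADP+, and follow 340 nm with and without drug. Then use your electroporator to knock down G6PD and H6PD in separate samples, beside a non-targeting control. Blot for both, trying about 72 hours first, and label when the targeted protein is depleted. You can run both drugs alongside, but even if they agree, assign the peak by which knockdown lowers it.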